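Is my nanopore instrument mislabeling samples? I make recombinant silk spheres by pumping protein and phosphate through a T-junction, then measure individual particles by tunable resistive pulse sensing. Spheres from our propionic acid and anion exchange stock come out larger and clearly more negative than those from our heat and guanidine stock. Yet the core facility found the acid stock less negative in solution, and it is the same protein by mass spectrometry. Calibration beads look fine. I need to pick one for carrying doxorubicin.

Both measurements can be right. The charge ranking of soluble silk can flip when it assembles, and the particle reading is the one relevant to loading. Acid-extracted silk with no guanidine step can yield spheres with about double the negative potential and somewhat less than double the doxorubicin uptake. Matching masses say nothing about folding or most nonprotein residue, either of which might affect assembly.

That pattern has little evidence behind it so far, so verify it on your rig.

Start by comparing the soluble stocks by infrared spectroscopy or circular dichroism. Use equal concentrations, about 1 mg/ml for the latter, because diluted silk becomes more disordered. Look for more beta-sheet in the acid stock. Finished spheres may no longer show that difference.

Then make both batches in one session with identical protein concentrations and pump settings, feeding one volume of silk per ten of 2 M potassium phosphate, pH 8. Wash them, have the core measure their zeta potential in 10 mM NaCl, and look for pores by electron microscopy.

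Most importantly, measure uptake. Leave 1 mg of each batch overnight in 1 ml of aqueous doxorubicin at 25 µg/ml, spin, and calculate:

Loading = (initial concentration − supernatant concentration) × volume / sphere mass.

Do the same with net-neutral rhodamine B. If only doxorubicin favors the acid spheres, charge is probably contributing beyond any added surface area, although hydrophobic binding is likely involved as well.

If you get that advantage and want it, leave the acid stock alone. A more dilute feed gives smaller spheres, but don't count on it to close the charge gap. If you need them smooth as well as small, precipitate the stock with 20% ammonium sulfate, take up the pellet in 6 M guanidine thiocyanate, and dialyze into 10 mM Tris, pH 7.5. Whether the extra charge and loading survive is unknown, so repeat both measurements. Test release separately whichever you choose.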